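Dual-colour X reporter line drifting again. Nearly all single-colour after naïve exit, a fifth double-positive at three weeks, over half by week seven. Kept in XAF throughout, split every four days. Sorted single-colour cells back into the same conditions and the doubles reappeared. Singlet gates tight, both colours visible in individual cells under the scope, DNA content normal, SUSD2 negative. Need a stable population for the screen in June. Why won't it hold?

The inactive X is most likely eroding, and staying in XAF is probably speeding it up. Your checks exclude doublets, ploidy changes and naïve reversion. Despite the continued Wnt inhibition, XIST can switch off within weeks in XAF, and parts of the silent X reactivate. Sorting can't stop this, and single-colour cells may already have lost XIST.

Confirm with XIST FISH and H3K27me3 staining on both sorted fractions, alongside early cells. Expect doubles to lack foci. Singles without them are already on their way.

For June, I'd start afresh and switch to E8 after capacitation, as XIST tends to last longer in it. E8 won't repair erosion or hold it off forever, so plan around a short window. Expand while naïve, capacitate a large batch and bank it as soon as it is single-colour and XIST-positive. Thaw into E8 just before screening and aim to finish within about two weeks of culture. Rehearse with one vial now to measure drift, and consider introducing Cas9 or other machinery before exit to save time.

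Lines may differ, so split that vial between E8 and XAF and track the doubles. KSR/FGF2 on feeders is a fallback, which also tends to preserve XIST but won't restore it. Avoid GSK3 inhibitors and lithium-containing media such as mTeSR1, both linked to XIST loss.

If the screen needs longer than E8 holds, try other clones or differentiate early into a somatic type such as neural progenitors, where silencing is steadier. If reactivation is your readout, include time-matched controls and validate hits individually, since anything altering growth can shift the double-positive fraction.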